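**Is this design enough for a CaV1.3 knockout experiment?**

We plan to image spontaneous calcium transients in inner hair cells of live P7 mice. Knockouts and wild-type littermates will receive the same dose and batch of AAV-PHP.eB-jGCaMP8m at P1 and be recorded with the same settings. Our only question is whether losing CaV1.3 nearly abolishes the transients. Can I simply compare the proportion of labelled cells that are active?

Yes. Viral labelling becomes a concern when the goal is a normal event rate. In the afferent terminals of pre-hearing pups, neonatal AAV9-syn-jGCaMP8f gives somewhere near a tenth of the detections obtained with transgenic GCaMP6, allowing for an imperfect comparison between lines. Someone seeking an afferent baseline should therefore breed a reporter. Whether your capsid, sensor and cell type have a similar gap is an open question.

Your conclusion doesn't depend on answering it. You are asking whether activity almost disappears, and both genotypes get the same injection. If controls are plainly active and similarly labelled knockouts are almost silent, a detection limit shared by both groups would not explain the contrast.

Record each field for five minutes or longer, use one detection rule throughout, and calculate the active proportion for each pup. As in any loss-of-function experiment, make sure that controls show clear transients and that knockout cells express the indicator. Describe any silence as a loss of detectable activity.

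Go ahead with the virus and your littermate comparison.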